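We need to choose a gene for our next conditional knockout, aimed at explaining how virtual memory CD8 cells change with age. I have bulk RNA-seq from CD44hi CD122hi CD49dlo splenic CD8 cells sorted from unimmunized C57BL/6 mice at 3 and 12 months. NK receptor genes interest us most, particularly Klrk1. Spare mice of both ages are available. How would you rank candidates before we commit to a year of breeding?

First establish which cells express your candidates. Your sort collected both Ly49− virtual memory cells (TVM) and Ly49+ CD8 Tregs. These Tregs are near their peak at 12 months, and they upregulate NK receptor genes, including Klrk1, as they age. A bulk difference could thus reflect Treg abundance or expression without any change within TVM. The existing libraries support conclusions only about the two together.

1. Stain spleens from the spare mice with your sorting panel plus 14B11 (anti-Ly49C/F/I/H) on a separate fluorochrome. For sequencing, I would also exclude Ly49A+ and Ly49G2+ cells from the TVM sample.
2. Work from live CD3+ CD8β+ singlet lymphocytes to CD44hi and on to CD122hi CD49dlo. Place the Ly49 cutoff with naive CD8 cells as your negative and NK cells as your positive.
3. Collect Ly49− and Ly49+ cells separately at both ages.
4. Record each donor's Ly49+ proportion, f. Its TVM frequency is the original gate frequency × (1 − f). Convert both populations to cells per spleen as well.
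5. Test a fixed portion for Helios, rather than Foxp3, which misses these Tregs. Expect strong enrichment in the Ly49+ sample, although it will include some Helios− cells of uncertain identity.
6. Measure candidates by RNA-seq or qPCR in each fraction, and rank them by the age effect within Ly49− cells. A gene that rises only in Ly49+ cells is a poor choice for your question.

Keep the split when you phenotype the new line. Tregs wane in old age while TVM accumulate, and their genetic requirements differ, with only TVM evidently needing T-bet. No single correction will serve across ages or genotypes.

Findings on this division vary between laboratories, so let your own Helios staining and expression measurements confirm it before you order breeders.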